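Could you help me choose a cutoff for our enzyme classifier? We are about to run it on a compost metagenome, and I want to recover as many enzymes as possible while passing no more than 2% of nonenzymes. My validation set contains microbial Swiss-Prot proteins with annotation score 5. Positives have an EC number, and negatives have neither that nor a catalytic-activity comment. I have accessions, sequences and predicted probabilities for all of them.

Establish which negatives are credible nonenzymes before setting the cutoff. Even richly annotated entries may record catalysis only outside the fields you filtered. Such proteins tend to score high, pushing your cutoff upward and costing you real enzymes.

The apparent false-positive rate is (1 − c)f + cs, where c is the enzyme fraction among negatives, s is the fraction of those flagged, and f is the true rate. If c were 5% and s were 40%, hidden enzymes alone would consume your entire allowance. Do not use test recall for s, since training on similar mislabels may suppress their detection.

1. Collect current names, families, EC numbers, reactions, catalytic Gene Ontology terms, qualifiers and cautions for every negative. Recover obsolete entries through exact sequence matches to archived records where possible.
2. Write ordered rules and apply them with the probabilities hidden. Catch inhibitors, pseudoenzymes and noncatalytic subunits first, so that "protease inhibitor" is not read as "protease".
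3. Label explicit EC, reaction or catalytic Gene Ontology evidence "enzyme", and name, family or tentative evidence "likely enzyme". Reserve "nonenzyme" for a recognized noncatalytic role with no catalytic evidence. Label insufficient or conflicting records "uncertain". Read a sample of each grade and refine the rules.
4. Tabulate each grade's count, mean probability and fraction flagged at candidate cutoffs. Enrichment in the enzyme grades suggests that mislabels are distorting the overall rate.
5. Find the cutoff that passes 2% of supported nonenzymes, then repeat with the uncertain group included, because supported nonenzymes may be easier cases. If your limit is firm, take the stricter cutoff. Report both rates alongside the call rate among all proteins lacking enzyme annotation.

These grades are not assays. Family and Gene Ontology assignments often come from homology and can share your model's mistakes, so treat the resulting 2% as an estimate.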